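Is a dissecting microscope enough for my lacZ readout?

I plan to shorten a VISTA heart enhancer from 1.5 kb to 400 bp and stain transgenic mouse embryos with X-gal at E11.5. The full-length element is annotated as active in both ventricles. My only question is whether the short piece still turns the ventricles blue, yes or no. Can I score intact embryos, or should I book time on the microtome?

Score the intact embryos. The ventricles are easy to see at E11.5, and clear staining there answers your question.

Extra work becomes worthwhile when someone wants to call an enhancer heart-specific or inactive in liver. Certain enhancers annotated that way stain the liver too, judging from expert examination and images of single embryos, with nothing quantified. For that kind of claim, you would rescore the liver deliberately and section a few apparent negatives alongside controls.

You, however, are asking only whether the ventricles stain. A blue ventricle is a yes whatever the liver does, so overlooked liver activity couldn't change your answer.

Stain the short and full-length constructs under the same conditions, with nontransgenic littermates for background. Photograph the hearts from consistent angles, and look for the same pattern in several independent transgenic embryos, since integration site can affect expression. Report how many show ventricular stain out of all the transgenics examined. If the pattern recurs, conclude that the 400 bp piece is sufficient for ventricular activity, and skip the microtome.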